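In Pseudomonas aeruginosa on ampicillin agar, mutants lacking an efflux pump gene (oprM or mexB) or the β-lactamase gene ampC lose indole's protection against the antibiotic at one indole concentration, yet are protected at another. Testing a single dose can wrongly label these genes as required for protection.

The efflux mutants are protected by less indole than the parent, whereas some other ampicillin-sensitive mutants need more. The cause isn't established. Greater ampicillin sensitivity could explain needing more indole, but not by itself needing less.

Before calling a gene required, retest the unprotected mutant at lower and higher indole doses. This reveals protection in all three mutants, although how fully it returns isn't established. Start with this check:

1. For the parent and one unprotected mutant, find antibiotic doses that cut colony counts strongly and similarly without indole, leaving some countable.

2. Spot serial dilutions on LB agar with 0, 0.25, 1 and 2 mM indole, each with and without antibiotic. Include your original indole dose if it differs. Use agar because, in the related P. putida, inhibitory concentrations in broth can stay unchanged despite protection on plates. Indole vapour also protects that species, so enclose each concentration separately.

3. Count colonies at 24 hours. At each indole dose, divide the count with antibiotic by the count without it. Protection means this fraction reproducibly exceeds the fraction without indole. Treat empty spots as detection limits. Regrow survivors for 24 hours in plain LB and retest without indole. A lasting gain points to stable resistance instead.

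If protection returns at your original indole dose, the antibiotic dose was the likely problem, so match inhibition for your other mutants. If it returns only at another dose, titrate indole for every unprotected mutant. Either way, the gene is not strictly required, though it may contribute.

If indole alone impairs growth, go lower. If the parent is unprotected, fix the assay first. If only the parent is protected, also try 0.05, 0.1 and 0.5 mM. Claim a requirement within the tested range only if protection stays absent and restoring the gene brings it back.

Many other P. aeruginosa mutants remain protected by indole. Whether single doses mislead with other Gram-negative bacteria, antibiotics or indole derivatives isn't established, so run the check on negative results there too.

One protective dose shows that a gene is not strictly required. One dose also suffices if only that concentration matters to you. Otherwise, write "protection was not detected at this concentration" and titrate before claiming more.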